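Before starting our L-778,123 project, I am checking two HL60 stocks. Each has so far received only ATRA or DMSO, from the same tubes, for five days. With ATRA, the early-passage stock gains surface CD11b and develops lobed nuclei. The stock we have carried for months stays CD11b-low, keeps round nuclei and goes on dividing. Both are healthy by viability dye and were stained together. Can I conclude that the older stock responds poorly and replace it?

Yes, you can. Surface CD11b and nuclear shape give a false impression of arrest when HL60 cells are kept in L-778,123, which suppresses both while granulocytic transcription continues. That situation calls for mRNA measurements and a 24-hour exposure followed by washout. Your cultures have received only ATRA or DMSO, so no inhibitor is present to separate these readouts from differentiation.

Read the assay in the usual way. Gate on live single cells, set the CD11b boundary with your negative staining control, and compare each ATRA culture with its own DMSO culture. Record the positive fraction and median fluorescence, and score nuclei on coded slides. The responding stock shows that the ATRA and antibody work, while continued division in the older stock fits a poor response. An independent repeat will guard against a dosing slip.

Then retire the older culture, expand the early passage and freeze a working bank. This decision needs neither RT-qPCR nor a washout arm. Save those for the experiments in which you add the inhibitor.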